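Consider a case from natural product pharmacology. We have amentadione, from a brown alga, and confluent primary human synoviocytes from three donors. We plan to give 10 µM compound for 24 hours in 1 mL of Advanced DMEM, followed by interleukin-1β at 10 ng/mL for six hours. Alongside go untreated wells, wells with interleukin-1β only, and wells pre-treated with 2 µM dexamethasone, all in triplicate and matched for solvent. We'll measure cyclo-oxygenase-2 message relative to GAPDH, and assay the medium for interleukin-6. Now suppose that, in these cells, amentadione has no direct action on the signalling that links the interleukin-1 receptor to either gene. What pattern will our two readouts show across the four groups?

The decisive comparison is between amentadione plus interleukin-1β and interleukin-1β alone. Donor, solvent and stimulation are matched, so any difference would have to come from something else the compound does during its 30 hours with the cells.

Injury is the obvious possibility. Fewer working cells would secrete less interleukin-6, and that loss would not cancel, because the medium measurement has no denominator. Cyclo-oxygenase-2 relative to GAPDH would largely correct for cell loss. Mimicking a halving of secretion would require losing about half the cells or their synthetic capacity. Amentadione has potentially reactive groups, so this is conceivable, but nothing given suggests such damage at 10 µM in confluent cultures, and albumin in Advanced DMEM probably lowers the free concentration. Damage on that scale would usually show in the monolayer, RNA yield and raw GAPDH Ct.

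The reference gene could also shift with treatment. A false twofold effect needs a full cycle of change in GAPDH at equal RNA input. There is no particular reason to expect that, and it would not affect the interleukin-6 result.

Finally, if the medium is not replaced before stimulation, it contains 24 hours of basal secretion as well as six hours of induced secretion. This background would be shared by the vehicle and amentadione wells, though lower with dexamethasone. It could compress the apparent fold induction, but the response to 10 ng/mL interleukin-1β should comfortably exceed it.

Both readouts should therefore be low in untreated wells, strongly raised by interleukin-1β, and about equally raised in the amentadione group. Dexamethasone should reduce both substantially, though not necessarily to baseline. Absolute values will differ between donors, but this pattern should hold within each.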